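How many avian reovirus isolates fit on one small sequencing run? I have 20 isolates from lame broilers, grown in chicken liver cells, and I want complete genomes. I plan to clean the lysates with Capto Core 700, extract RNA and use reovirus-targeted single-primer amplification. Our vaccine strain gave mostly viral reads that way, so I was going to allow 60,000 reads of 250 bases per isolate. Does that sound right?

Add host rRNA depletion first. Resin and targeted amplification typically leave field isolates at only 1–5% viral reads, which a culture-adapted vaccine strain can hide. At 2%, you would need about 1.4 million reads each.

Before reverse transcription, hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up with beads. That usually lifts the share above 50%. The evidence is limited and isolates vary, so allow 280,000 reads each, assuming 10% viral, until you have mapped a pilot.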